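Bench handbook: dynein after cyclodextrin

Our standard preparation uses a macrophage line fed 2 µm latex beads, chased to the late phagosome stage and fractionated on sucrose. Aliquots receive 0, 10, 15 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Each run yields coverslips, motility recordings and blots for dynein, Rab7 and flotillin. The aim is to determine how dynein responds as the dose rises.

1. Equalize lanes by optical density at 600 nm, using a bead calibration curve. This matters most, because extraction can halve Rab7 and flotillin without releasing dynein. Dividing dynein retention by marker retention then produces a false twofold gain.
2. Graph each protein against dose from bands in the linear range, and check cholesterol with filipin. Experience elsewhere is mixed, so retention needs confirming here.
3. Trace dynein staining around at least 20 phagosomes per dose on blinded confocal images, since blots cannot show clustering. A constant mean with a falling standard deviation along the trace suggests spreading.
4. Measure motile fraction, speed and trap time above half-maximal load at matched stall forces, because bound motors may still fail to transport. Weak cooperation leaves speed normal but reduces movers and shortens stalls.
5. Treat motor-coated beads too, to detect direct inhibition.
6. Run a purified lipophosphoglycan condition, verifying dispersal with cholesterol, Rab7 and dynein preserved. Cyclodextrin alone cannot distinguish the effects of declustering from those of Rab7 loss.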